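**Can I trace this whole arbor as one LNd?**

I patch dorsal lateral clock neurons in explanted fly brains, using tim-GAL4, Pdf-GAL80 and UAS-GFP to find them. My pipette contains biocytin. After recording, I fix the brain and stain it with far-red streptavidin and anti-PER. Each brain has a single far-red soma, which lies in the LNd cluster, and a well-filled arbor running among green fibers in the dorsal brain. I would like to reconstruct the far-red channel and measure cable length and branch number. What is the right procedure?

**Best answer**

Your images come from two separate labeling processes. GFP appears wherever GAL4 is active and insufficiently repressed. Biocytin diffuses from the pipette through the cell you patched, regardless of what GAL4 and GAL80 are doing.

The green channel is where people get into trouble. A GAL80 transgene can leave entire cell groups labeled even when they express the gene that supplied its promoter. Anyone assigning green fibers would have to consider all of the parent driver's cell types until staining showed which ones were dark. You are tracing a fill with only one soma, however, so an unrepressed neighbor adds nothing to your channel. There is also no second filled soma to suggest dye coupling. Ordinary single-cell reconstruction is right for these data.

1. Confirm the identity of the filled cell from its position, its PER staining and your recording notes.

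2. Image the complete arbor, scanning the channels sequentially and using sections thin enough to follow fine branches. Check that the voxel dimensions are stored correctly, since your lengths depend on them.

3. Load the far-red channel into your tracing program and place the root at the soma.

4. Follow the primary neurite and every branch continuous with it. Inspect crossings in individual sections, because a projection can make two passing fibers look joined.

5. Mark any branch that fades gradually or leaves the stack as possibly incomplete.

6. Sum the segment lengths to obtain cable length, count the branch points, and report both for each cell.

You can credit the whole connected fill to that LNd. There is no need to work out who owns the surrounding green fibers, or to obtain a narrower driver for this measurement.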